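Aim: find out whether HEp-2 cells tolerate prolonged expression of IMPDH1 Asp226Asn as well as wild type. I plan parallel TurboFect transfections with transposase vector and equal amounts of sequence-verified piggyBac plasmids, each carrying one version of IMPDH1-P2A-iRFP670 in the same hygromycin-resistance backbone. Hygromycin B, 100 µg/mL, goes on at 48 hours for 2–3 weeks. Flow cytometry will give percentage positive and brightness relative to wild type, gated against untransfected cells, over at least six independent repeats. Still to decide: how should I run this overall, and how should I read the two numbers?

Let's follow both constructs through and ask what else each ingredient does. TurboFect and plasmid DNA stress cells, but briefly and equally in both arms. Transposase inserts copies at scattered sites, whose effects average out in large pools. Trypsin and wash buffer may rearrange IMPDH filaments, but our reporter is a separate, stable protein that won't change appreciably during harvest. It needs biliverdin, which shared serum and heme turnover should supply similarly.

P2A deserves a closer look, because it leaves a short tail on IMPDH1, and occasional failed skipping produces a fusion. Could that distort a filament-forming enzyme? Both versions carry the same tail, and residue 226 lies in the regulatory Bateman domain, far from the junction. We would need a large, mutant-specific effect on skipping or folding to create a false difference, which is unlikely.

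Hygromycin inhibits translation, but resistant cells inactivate it, and it has no expected direct action on IMPDH. Its more relevant property is that it selects for resistance, so cells can survive while expressing little IMPDH1. That lets us see selection against a costly protein. Incomplete killing would also leave negative cells, so we want untransfected cells dying alongside at 100 µg/mL.

We can therefore run this as planned, passaging each pair together before confluence. We measure an aliquot at 48 hours to establish starting expression, then live singlets weekly at fixed settings. Percentage positive tells us how much of the surviving population retains detectable expression, while median brightness among positives tells us roughly what expression level persists. Neither is a death rate, and they are linked because dimming pushes cells below the gate. If the mutant starts level and ends less often positive and dimmer, we conclude it is less well tolerated. Dimming alone suggests that only high expression is costly, and matching values indicate similar tolerance under these conditions.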